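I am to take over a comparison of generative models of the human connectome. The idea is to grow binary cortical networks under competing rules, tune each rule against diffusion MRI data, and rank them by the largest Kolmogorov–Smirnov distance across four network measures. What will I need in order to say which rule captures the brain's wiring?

That score, max(KS), tells me only whether distributions match. A human connectome model can do well on it while misplacing hubs and missing most long edges within a hemisphere, so winning cannot establish a wiring rule.

I need the Spearman correlation of model and real degrees, node by node. I also need the fractions of real edges recovered and generated edges that are false, split by length. I will tabulate these beside every score, with a model built on smoothed random features and pairs of real people as my benchmarks.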